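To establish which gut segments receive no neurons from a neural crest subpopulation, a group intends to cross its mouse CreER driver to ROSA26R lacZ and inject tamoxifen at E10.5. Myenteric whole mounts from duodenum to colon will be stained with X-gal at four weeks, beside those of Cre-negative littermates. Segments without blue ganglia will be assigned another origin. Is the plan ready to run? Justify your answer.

Endogenous gut galactosidase is the standard concern, and the Cre-negative tissue controls for it. However, the plan assigns ancestry by elimination, which works only if every branch of the lineage would be visible. Branches disappear when labeling misses their founders or when mature cells stop showing it. Here, crest cells that shut off the driver before the pulse, or neurons with little lacZ expression, could get a whole segment credited to the wrong source.

The plan is therefore incomplete, since ROSA26R blanks alone cannot exclude descendants. The reporter performs well in adult forebrain with suitable drivers, but seems, inexplicably, to miss some Fgf8- and Fgf17-lineage neurons. Evidence from different labs is mixed, and for gut it justifies only a check.

The group should first verify early, efficient recombination, removing any neomycin cassette and comparing E8.5, E9.5 and E10.5 pulses. It should then add a separate Tau-lox-STOP-lox-mGFP-IRES-nLacZ cross, which reveals neurons but not progenitors, at matched dose, age and gut level. Segments labeled by either reporter receive cells, and the rest should be recorded as having no detected contribution.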